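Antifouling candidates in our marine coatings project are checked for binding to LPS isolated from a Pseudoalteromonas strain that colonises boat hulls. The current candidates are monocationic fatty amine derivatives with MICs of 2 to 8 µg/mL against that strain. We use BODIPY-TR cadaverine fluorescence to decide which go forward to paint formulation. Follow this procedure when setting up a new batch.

1. Prepare each candidate at one eighth, one quarter, one half and one times its MIC. Binding can show early, while twice the MIC or more may read falsely low.
2. Take one candidate to four times its MIC with LPS, because the range is unverified for marine material. Mixed micelles with LPS probably quench the dye again, so neither LPS-free blanks nor dosing under the critical micelle concentration gives assurance.
3. Select candidates from ascending readings at matching molarity. Flag descending readings and omit them from fits, since they could eliminate a good binder.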